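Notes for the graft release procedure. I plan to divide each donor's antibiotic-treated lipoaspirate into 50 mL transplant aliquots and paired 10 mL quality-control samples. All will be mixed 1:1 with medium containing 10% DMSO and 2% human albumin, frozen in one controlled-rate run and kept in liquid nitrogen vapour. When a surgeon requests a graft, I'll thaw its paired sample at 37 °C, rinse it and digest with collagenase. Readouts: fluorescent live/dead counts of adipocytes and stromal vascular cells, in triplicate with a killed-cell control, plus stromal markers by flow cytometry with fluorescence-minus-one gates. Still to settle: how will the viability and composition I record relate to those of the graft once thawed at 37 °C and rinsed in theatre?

Sample and graft share donor, cryoprotectant, freezing run and storage. Could volume separate them? Heat transfer depends on thickness, which is similar in flat bags and only about 1.7 times greater for a fivefold volume of the same shape. At roughly 1 °C per minute, the graft may lag, but both will freeze slowly. It will also thaw some minutes later, remaining cold while ice persists, so prompt rinsing leaves little extra DMSO injury. These differences are unlikely to kill many more cells or selectively remove a stromal population. The viability and composition I record should therefore approximate the graft's, and I can use the paired sample for release.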